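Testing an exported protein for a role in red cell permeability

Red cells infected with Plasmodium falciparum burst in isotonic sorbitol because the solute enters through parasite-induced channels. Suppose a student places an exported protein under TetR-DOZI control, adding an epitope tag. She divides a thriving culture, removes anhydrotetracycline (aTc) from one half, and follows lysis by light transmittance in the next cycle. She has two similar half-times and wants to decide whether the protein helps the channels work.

Similar half-times can come from two normal cultures or two defective ones. Tagging, selection and incomplete rescue by aTc can each lower permeability before withdrawal, and parasites can thrive in rich medium with less than half their usual permeability. How often conditional lines are impaired is unknown, so each must be checked against its unmodified parent.

Assay both lines with and without aTc, at matched stages, after about four weeks free of blasticidin S. Convert each half-time to an activity, P, by taking its reciprocal. Then calculate the baseline ratio, followed by the withdrawal ratio:

B = P(engineered, +aTc)/P(parent, +aTc)

W = P(engineered, −aTc)/P(engineered, +aTc)

When aTc has no effect on the parent, B × W is the fraction of normal activity retained. Give confidence intervals for all three.

The student has measured only W, from which any shared defect cancels. If both her cultures took three times as long to lyse as the parent, W would equal one although two-thirds of the activity was missing. W can be read alone only when B is near one.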